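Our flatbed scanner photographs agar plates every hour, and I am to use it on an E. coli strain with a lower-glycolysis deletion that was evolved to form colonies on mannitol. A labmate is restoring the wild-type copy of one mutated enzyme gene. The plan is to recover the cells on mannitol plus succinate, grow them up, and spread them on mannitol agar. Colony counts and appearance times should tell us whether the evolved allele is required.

A colony tells me that its founder could grow, but not when that ability arose. The edited strain still has its other adaptations. If many mutations can replace the one we remove, mannitol in the recovery medium will favor them, even with succinate present. One early mutant could supply hundreds of prompt colonies, which I might mistake for growth of the revertant. What matters most is that the cells first meet mannitol on the scanner.

1. I will substitute a carbon source that enters on the same side of the block. My first candidate is M9 with 40 mM succinate and xylose at a provisional 5 to 10 mM.
2. This choice rests on one other evolved background, so I will compare it with alternatives. I want both strains to grow, the parent to retain its mannitol phenotype, and as few escape colonies as possible.
3. I will ask my labmate now to omit mannitol from recovery plates and stocks and to minimize transfers.
4. I will grow eight precultures from separate verified colonies, plus the parent in the same medium. Plates spread from one tube share its mutants and count as one replicate.
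5. I will wash three times in carbon-free M9, spinning at 6,000 × g for three minutes. This removes nutrients but cannot remove suppressors.
6. I will spread matched dilutions on mannitol agar and supplemented agar. Dividing the first count by the second gives the fraction of viable cells that form colonies on mannitol.
7. I will scan for at least five days, keeping each preculture's results separate.
8. I will sequence the full restored gene from colonies that appear. If it is unchanged, I will retest them and sequence their genomes.

If the parent plates well and viable revertants do not, the allele is probably required. Counts and timings that jump between precultures point to suppressors. If most cells from every preculture form colonies without new mutations, it is probably dispensable.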